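Why might strengthening a treatment weaken its effect?

Yeast can be made to destroy a tagged protein on cue, using a receptor that brings it to the cell's disposal system. Very high receptor production can remove less protein than moderate production. Possibly the surplus occupies the two sides separately, so they seldom meet.

Chemists detect ketones in dissolved organic matter by converting them to amines. Raising the reagent dose helps at first, but a great excess produces scarcely more than a stingy dose. The explanation is unknown. These cases share a hump-shaped response, though not necessarily a mechanism.

**Exercise**

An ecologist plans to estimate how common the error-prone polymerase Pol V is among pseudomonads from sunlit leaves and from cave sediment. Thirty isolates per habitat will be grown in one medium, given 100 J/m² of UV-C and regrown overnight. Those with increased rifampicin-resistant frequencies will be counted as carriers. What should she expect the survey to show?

**Solution**

The exposure matches the receptor level or reagent dose, and induced mutants match the product. Some isolates may lie beyond the hump, probably because too few mutants survive, so she risks missing carriers. There is also a complication, since sixty isolates may peak in different places. If the cave strains are more UV-sensitive, she could mistake that for a scarcity of Pol V underground.

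A negative at 100 J/m² is weak evidence about the polymerase. Even strains carrying several Pol V operons can be sensitive, and poor responders can show five- to sixtyfold induction at 5 J/m². She should test every isolate at 0, 2, 5, 10, 20 and 100 J/m², and report induction beside dose and immediate survival. Because modest induction can occur without Pol V, naming carriers needs genetic evidence. She should score mutability as "not detected" only after testing low doses with good survival.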